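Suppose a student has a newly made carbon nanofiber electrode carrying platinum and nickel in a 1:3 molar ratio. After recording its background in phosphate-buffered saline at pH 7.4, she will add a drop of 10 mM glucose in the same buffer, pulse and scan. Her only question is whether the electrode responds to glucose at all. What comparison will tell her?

Start from what makes the current. During 20 s at −0.9 V versus Ag/AgCl in an unstirred drop, platinum produces hydroxide near the surface. In the scan that immediately follows, from 0 to +0.8 V and back, oxidized nickel oxidizes any glucose present.

Near +0.7 V, the blank therefore gives I(blank) = B, the background, and the glucose drop gives I(glucose) = B + G. Assuming that the background is the same in both drops, subtraction yields G = I(glucose) − I(blank). Five conditioning cycles in fresh buffer beforehand lower B and make the nickel peaks easier to see.

If she were comparing a series of glucose drops on this electrode, G would shrink over successive scans, and she would hold at −0.2 V for 60 s after each one. Her question, however, is settled by the first glucose scan, before any such decline. No hold is needed. She should run the blank and the glucose drop as planned, and call the electrode responsive if G clearly exceeds the variation among blank scans.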